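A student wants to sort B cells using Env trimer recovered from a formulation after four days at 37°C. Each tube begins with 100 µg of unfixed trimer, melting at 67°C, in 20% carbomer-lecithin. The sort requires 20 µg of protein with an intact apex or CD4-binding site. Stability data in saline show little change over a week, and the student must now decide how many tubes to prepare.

**How much usable bait should the student budget per tube?**
Essentially none. This adjuvant can eliminate detectable binding within three days despite thermostability, so extra tubes are unlikely to help.

**Could the sort rely on the CD4-binding site alone?**
Probably not, because that signal disappears together with the apex signal.

**What should happen before scaling up?**
Evidence covers few trimers, so measure both antibodies against untreated protein at 0, 2, 6, 12, 24, 48 and 72 hours, alongside native gels. Then harvest earlier, cross-link, or use saponin complexes, which leave about half after a week.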